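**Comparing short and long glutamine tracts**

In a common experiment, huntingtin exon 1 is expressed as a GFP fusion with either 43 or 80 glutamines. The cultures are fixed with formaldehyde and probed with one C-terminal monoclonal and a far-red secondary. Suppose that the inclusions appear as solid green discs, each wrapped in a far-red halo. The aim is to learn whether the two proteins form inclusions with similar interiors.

GFP establishes that the centers contain protein. It cannot tell whether antibodies reach them, and so the halo is no proof of an impenetrable core. The deciding test is whether a different antibody stains those same centers.

Prepare fresh coverslips of both constructs and of untransfected cells, with no unmasking treatment. Combine the C-terminal reagent with an antibody to the uninterrupted proline runs, using different host species and a third color. Do this with several proline-run clones, because one that works on a short tract may stain poorly on a long one. Trace intensity across each inclusion's diameter, and tabulate halos, solid staining and absent staining for each antibody and construct.

Solid staining within a halo makes wholesale antibody exclusion improbable and points to epitopes being differently available inside and outside. If only halos appear, the choice among limited access, masking and epitope loss stays open. In particular, one clone's failure at 80 glutamines does not demonstrate denser packing. Clone behavior has been described in few systems, which is why both constructs need checking directly.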